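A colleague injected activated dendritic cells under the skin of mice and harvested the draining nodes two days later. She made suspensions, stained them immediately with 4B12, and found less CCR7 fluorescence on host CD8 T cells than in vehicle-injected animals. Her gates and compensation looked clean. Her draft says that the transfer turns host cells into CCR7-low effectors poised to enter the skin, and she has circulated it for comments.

As written, the draft could have the biology backward. Activated dendritic cells can supply CCL19, and CCR7 with ligand bound is less readily detected by 4B12. The dim cells might have a full complement of surface receptor and be receiving a strong signal to stay. A single direct stain cannot distinguish that from receptor loss.

The essential addition is a paired stain with and without ligand stripping, in both groups.

1. Check the effect locally, because its support is slim and other laboratories' findings vary. Load control cells with CCL19 on ice and see whether staining drops.
2. Treat loaded and unloaded cells with ice-cold 0.2 M acetic acid plus 0.5 M NaCl for times spanning 15–60 seconds. Select the earliest time that rescues loaded cells and leaves viability, lineage markers and unloaded CCR7 staining intact.
3. Prepare fresh node suspensions on ice. Warming allows ligand release and receptor recycling, which confuses masking with internalization.
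4. Give one portion from each mouse the acid and another a mock wash. Quench immediately in excess cold buffered medium and wash twice.
5. Stain all portions the same way, cold if possible, with a viability dye and a fluorescence-minus-one control for each.
6. In matched CD8 subsets, calculate the background-subtracted median, S. Show both values, use 1 − S(mock)/S(acid) as a rough masking index, and test whether washing alters the group difference.

If recipients brighten to the level of washed controls, she should write "reduced staining consistent with receptor occupancy." If the groups converge because controls fade, the acid has probably caused damage. A surviving gap calls for permeabilized staining and mRNA, since internalization and reduced synthesis can accompany masking.

To establish the cause, she should measure nodal CCL19 or transfer CCL19-deficient dendritic cells. Any statement about staying or leaving also needs T-cell counts in node and skin, or an egress assay.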